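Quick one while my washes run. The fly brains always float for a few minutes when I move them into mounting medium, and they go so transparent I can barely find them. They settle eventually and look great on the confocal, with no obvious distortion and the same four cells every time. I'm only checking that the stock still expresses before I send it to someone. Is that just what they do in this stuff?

Yes, that's normal. The brains are full of buffer, which is less dense than the mounting medium, so they float until it soaks in. They turn transparent because the medium is close to the tissue's refractive index, which is also why they image so well. With the same four cells every time and no distortion, you've shown that the stock expresses and can send it off.

To find them more easily, put the slide over a black background and light it from the side at a low angle. Using a small drop also leaves them less room to wander.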